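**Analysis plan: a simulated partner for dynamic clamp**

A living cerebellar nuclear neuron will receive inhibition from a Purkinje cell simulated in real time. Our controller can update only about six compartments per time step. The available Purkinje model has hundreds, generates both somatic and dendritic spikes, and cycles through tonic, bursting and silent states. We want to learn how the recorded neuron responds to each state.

Spend one compartment on a long, thin cable carrying the dendrites' active channels, placed between the soma and the merged branches. Merging alone brings the spike generators too close, so the controller might never deliver tonic inhibition. Adding membrane load leaves that distance unrestored.

Before recording, adjust cable length at the axial resistivity the controller will use, until every state matches the original model. Missing tonic firing suggests lengthening, while missing bursts can mean too much length or too little. Evidence for this remedy is limited, so compare dendritic as well as somatic voltages.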